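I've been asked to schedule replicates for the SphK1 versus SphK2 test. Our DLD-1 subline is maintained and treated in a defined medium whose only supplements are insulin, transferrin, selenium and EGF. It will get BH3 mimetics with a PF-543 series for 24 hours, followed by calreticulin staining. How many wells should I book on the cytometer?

Before counting, I should ask whether the cells can get the blocked enzyme's product elsewhere, since repeats would only reproduce that bias. Ordinary serum contains sphingosine-1-phosphate, which probably hides SphK1 inhibition and makes a micromolar response look like evidence for SphK2. But that takes an external source, and neither our base medium nor those four supplements provides one.

So I'll keep the medium and read the doses as usual. Vehicle, 10 nM, 100 nM, 1 µM and 5 µM, with and without a submaximal stimulus, make ten conditions. Duplicates on three separate days come to sixty wells, plus staining controls. Enhancement at 100 nM will point to SphK1, and I'll treat 5 µM as nonselective.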